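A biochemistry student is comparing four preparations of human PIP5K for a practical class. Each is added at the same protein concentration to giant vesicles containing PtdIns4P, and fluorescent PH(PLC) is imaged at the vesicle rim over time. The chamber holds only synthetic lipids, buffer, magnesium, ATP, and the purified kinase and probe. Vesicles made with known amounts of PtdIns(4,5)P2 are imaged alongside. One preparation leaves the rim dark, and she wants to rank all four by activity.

Ranking by rim brightness is standard, and its weakness is that probes report only lipid they can reach. In Arabidopsis roots, PH(PLC) can miss a massive rise, possibly through competing proteins or rapid turnover, so lipids there need direct measurement. This chamber contains neither cellular competitors nor degrading enzymes. Binding therefore follows B = Bmax × L/(K + L), where L is product density and K its half-saturating value. Fit the standards, convert background-subtracted brightness using L = KB/(Bmax − B), and rank by initial slopes below saturation. The dark preparation has little activity.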